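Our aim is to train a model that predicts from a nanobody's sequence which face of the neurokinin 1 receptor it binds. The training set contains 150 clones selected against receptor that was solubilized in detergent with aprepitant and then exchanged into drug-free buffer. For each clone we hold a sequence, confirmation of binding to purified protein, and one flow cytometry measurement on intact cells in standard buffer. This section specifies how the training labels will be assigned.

Labels will be assigned only after a new screen with ligands. Treating existing negatives as intracellular could mislabel extracellular clones that bind cells only when a drug, often the purification drug, fills the pocket. Related clones could share this behavior, so the model would learn a systematic error.

All clones will be retested with vehicle, aprepitant itself, substance P, and two structurally different antagonists. After 30 minutes at 4°C in 10 µM ligand, cells will receive an equal volume of nanobody, reaching 250 nM, for one hour. Ligand will remain at 5 µM through acquisition, or higher if needed to keep occupancy, L/(L + Kd), near 99% at concentration L. Cells will be gated on a separate surface tag.

A signal fivefold above ligand-matched, receptor-negative cells in any condition will earn an extracellular label, annotated as ligand-independent, ligand-blocked, or ligand-dependent. An intracellular label will require negative results throughout plus specific staining after permeabilization. Other clones will be left unassigned and excluded from training. Because the frequency of ligand dependence is poorly known, we will report how many labels the ligands changed.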